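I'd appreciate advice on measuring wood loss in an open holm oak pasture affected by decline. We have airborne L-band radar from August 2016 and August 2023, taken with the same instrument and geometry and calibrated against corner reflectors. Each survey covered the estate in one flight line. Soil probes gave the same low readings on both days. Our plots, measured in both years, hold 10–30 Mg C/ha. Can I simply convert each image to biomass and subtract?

Radar backscatter responds to water as well as wood, so images assembled from passes on different days can contain bands of false change. In annual satellite mosaics, which the provider has already adjusted, those bands may resist moisture correction. That is when it pays to examine all early–late year pairs and reduce the weight of locally anomalous passes.

Each of your images comes from one reflector-calibrated flight line, and the ground was equally dry both times. You have no patchwork of dates to screen, so direct subtraction is appropriate.

First, co-register and terrain-correct the images, then average HV backscatter in linear power to cells large enough to control speckle, such as one hectare. Fit biomass against backscatter using your plots, and check the fit on plots you have held back. Your stocks lie below the range where L-band saturates.

Then calculate (2023 biomass − 2016 biomass) / 7 for annual change. Propagate the calibration error, and use healthy, unmanaged stands to judge how small a loss you can distinguish. Visit some apparent losses, remembering that standing dead oaks still scatter radar.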